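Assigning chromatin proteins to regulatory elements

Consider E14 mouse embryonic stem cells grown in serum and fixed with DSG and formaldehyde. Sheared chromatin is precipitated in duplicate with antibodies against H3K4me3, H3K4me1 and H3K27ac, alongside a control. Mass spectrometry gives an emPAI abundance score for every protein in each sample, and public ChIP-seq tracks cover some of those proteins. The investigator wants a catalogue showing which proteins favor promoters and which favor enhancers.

Comparing H3K4me3 with H3K4me1 is a useful start, but the scores reflect the marks on all the fragments a protein occupies, regardless of how its peaks are annotated. Polycomb proteins cover broad regions around repressed or weakly active promoters, where both marks are similarly low. They therefore give near ties. PRC2 subunits such as Suz12, Ezh2, Jarid2 and Mtf2 tend to lean toward H3K4me1 and receive false enhancer calls, while PRC1 subunits can land on the promoter side. Replicates and partner subunits sample the same chromatin, so their agreement offers no protection.

The catalogue is built in five steps.

1. Average the replicate emPAI values, and retain proteins at least fivefold above the control.
2. Provisionally assign promoter preference where H3K4me3 is higher and enhancer preference where H3K4me1 is higher. Record the H3K4me3/H3K4me1 ratio.
3. Flag all PRC1 and PRC2 subunits as unreliable on the basis of identity. Read their enhancer calls as possible binding around repressed promoters. Label other near ties ambiguous, because a tie need not mean binding to both elements.
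4. For proteins with emPAI of about 0.1 or more, roughly rank the activity of the bound regions as emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)]. A low value with a near tie fits repressed promoters without proving that location.
5. Where ChIP-seq exists, correlate the protein's binned signal with each mark, and inspect both marks over the entire bound region plus several kilobases of flank. Set the near-tie cutoff from the margins of wrong calls. Report accuracy for each class, with and without Polycomb.

Even correctly assigned enhancer proteins often occupy promoters too. The evidence for the Polycomb bias is narrow and supplies no universal cutoff, so repeat the last step for each cell type and protocol. The bias is not expected for proteins focused at active promoters, and it is untested for other proteins that spread around weak ones.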